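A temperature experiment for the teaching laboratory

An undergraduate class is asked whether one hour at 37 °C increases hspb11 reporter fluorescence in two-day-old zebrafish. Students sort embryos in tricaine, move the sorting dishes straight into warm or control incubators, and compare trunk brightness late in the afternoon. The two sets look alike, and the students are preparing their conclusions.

A negative conclusion would be premature. Mild warming seems to induce this reporter by increasing muscle activity, so anesthetic left in the dishes removes the response.

Repeat with fresh embryos moving freely in drug-free medium throughout heating, and immobilize them just before measurement, 4–5 hours afterward. Run a warm and a control dish with tricaine alongside the drug-free pair, allowing 20–30 embryos per dish. The warm-to-control ratio of mean brightness should clearly exceed one only without tricaine. Establishing that inactivity is the cause would require another means of paralysis.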